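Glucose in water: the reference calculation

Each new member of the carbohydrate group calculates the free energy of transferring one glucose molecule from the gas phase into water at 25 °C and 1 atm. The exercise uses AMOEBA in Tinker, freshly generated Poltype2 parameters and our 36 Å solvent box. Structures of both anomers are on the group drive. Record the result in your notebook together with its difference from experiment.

1. Check the hydroxyl oxygen quadrupoles against the unscaled gas-phase values, because conventional preparation applies a small-alcohol factor of 0.6–0.7.
2. Divide that factor out of every affected component, leaving hydrogens alone. Otherwise, weakened hydrogen bonds cost glucose around 5 kcal/mol of favorable hydration.
3. Run with the restored values and expect roughly −26 kcal/mol for β-glucose. Treat agreement with the experimental −25.5 cautiously, since that number is itself uncertain.
4. Validate afresh above about 0.5 mol/kg, because full quadrupoles aggravate the overly slow diffusion of concentrated glucose.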